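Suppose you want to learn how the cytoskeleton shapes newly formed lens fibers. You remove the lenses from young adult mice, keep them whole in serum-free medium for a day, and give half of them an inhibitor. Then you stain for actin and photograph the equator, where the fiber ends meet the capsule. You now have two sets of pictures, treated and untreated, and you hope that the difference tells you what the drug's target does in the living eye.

The usual move is to borrow about 100 ng/mL FGF2 from explant differentiation protocols, and its flaw is that FGF changes the structures you came to measure. It shuts down Rac-dependent basal protrusions. With none, you get extra protrusions, stress fibers and distorted packing. At 5–25 ng/mL, you already get overly quiet, crowded tips that could mask your drug. Higher doses presumably do likewise. An intact lens needs about 1 ng/mL, and that is the number to remember.

So, for every group, pipette 10 µL of 1 µg/mL FGF2, in PBS with 0.1% BSA, into 10 mL of medium. That medium is M199 plus 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B.

Next add inhibitor or matching solvent. Lenses tolerate 0.2% DMSO. Question familiar drug doses too, by finding the toxic level and working beneath it. Begin (S)-nitro-blebbistatin at 40 µM, Y27632 at 50 or NSC23766 at 100. At 50, 100 and 200 µM respectively, fibers look abnormal. Other compounds, even other blebbistatins, need their own titration.

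Incubate for 24 hours at 37°C under 5% CO₂. Give the lenses three hours to overnight in 10% neutral buffered formalin, then a night at room temperature in phalloidin and Hoechst, diluted in PBS with 1% Triton X-100.

Now set your vehicle images beside freshly fixed ones, fulcrum to fulcrum. The youngest tips should be plain hexagons, and slightly older ones should send lamellipodia posteriorly. If the hexagons have spikes and stress fibers, suspect insufficient FGF2. If tips are compressed and lamellipodia are gone, suspect too much. Settle it by choosing the nearest match from 0, 0.5, 1 and 5 ng/mL. Then confirm actomyosin inhibition in optical sections, where fibers shorten and nuclei shift apically.

Do make these checks, because the evidence is thin and mostly visual, and even 1 ng/mL may reduce lamellipodia. The recipe is not established for longer cultures or other species.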